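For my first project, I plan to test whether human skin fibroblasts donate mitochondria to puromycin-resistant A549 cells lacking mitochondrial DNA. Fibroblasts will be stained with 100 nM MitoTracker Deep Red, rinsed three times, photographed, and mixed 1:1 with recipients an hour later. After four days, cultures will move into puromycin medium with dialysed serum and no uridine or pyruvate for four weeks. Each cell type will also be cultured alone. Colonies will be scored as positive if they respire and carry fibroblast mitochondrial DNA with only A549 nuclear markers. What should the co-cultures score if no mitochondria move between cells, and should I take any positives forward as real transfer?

My expectation without transfer is zero, but that requires that nothing else can produce a respiring colony with fibroblast mitochondrial DNA and only an A549 nucleus.

MitoTracker can leak into neighbouring cells even after three rinses, so recipients could turn fluorescent without receiving an organelle. But I am not scoring fluorescence, and dye cannot supply a genome. Staining and photography could stress the donors and alter the frequency of transfer, though they could not fake its inheritance.

Could something slip through selection? Recipients lacking mitochondrial DNA need uridine and pyruvate, and dialysed serum removes the hidden supply. Fibroblasts might feed them briefly, but puromycin ends that early in the four weeks. Any A549 cells that recovered residual mitochondrial DNA would carry their own haplotype and could also appear in the monoculture. Surviving fibroblasts would fail the nuclear test, and DNA clinging to cells from dead donors would not restore respiration.

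The strongest alternative I can construct is fusion. A hybrid would have puromycin resistance and working mitochondria, so it would thrive, and neither monoculture would reveal it. To score positive, however, it would have to lose every fibroblast nuclear marker tested. Human hybrids generally retain much of both parental genomes, so an ordinary identity panel spanning many chromosomes makes that escape remote.

Recipients might also take up mitochondria from vesicles or dying fibroblasts. That is still movement between cells, although it means a positive would not tell me the route or show that donation was active.

If no mitochondria move, the co-cultures should score zero positive colonies, however much dye spreads. I see little risk of a false positive meeting all the criteria, so I would run the experiment as planned and take positives forward as real transfer.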